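A hasty reader, seeing cargo leave the Golgi at normal speed in cells lacking the sorting factor AP-1, would decide that AP-1 has no role in export. Yet the cargo is draining through other, apparently unsorted, tubules that depend on microtubules. Disrupt the microtubules too, and the need for AP-1 shows. An unchanged rate can conceal a changed mechanism.

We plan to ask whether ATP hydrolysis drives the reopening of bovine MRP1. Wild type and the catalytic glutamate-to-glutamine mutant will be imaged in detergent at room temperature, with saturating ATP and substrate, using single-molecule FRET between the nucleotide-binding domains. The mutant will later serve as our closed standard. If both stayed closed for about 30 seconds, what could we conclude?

FRET, like Golgi fluorescence, times a departure without showing the path, so a substitute path can hide the loss of the usual one. Hydrolysis corresponds to sorted export, and simple reversal of closure to the tubules. Wild type normally hydrolyzes ATP quickly and then waits to reopen, while the mutant backs out with its ATP intact. In MRP1 these happen to take about equally long. We could conclude that opening is possible without hydrolysis, but not that hydrolysis plays no part in the normal cycle.

The mutant would also be a poor standard for lasting closure, although the same substitution holds TmrAB shut for many minutes. Unlike the Golgi drug, vanadate is no second block to add to the mutant, because it traps ADP after hydrolysis. Add it at 1 mM to wild type, with 5 mM Mg-ATP and substrate. Since it leaves some transporters mostly open, measure closed occupancy and bleaching-corrected dwell time for both candidates, and adopt one only if it clearly outlasts untreated wild type.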